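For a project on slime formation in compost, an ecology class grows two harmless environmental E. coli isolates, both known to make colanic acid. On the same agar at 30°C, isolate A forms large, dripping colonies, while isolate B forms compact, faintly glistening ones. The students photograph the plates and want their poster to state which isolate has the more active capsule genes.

Mucoidy can reflect how much colanic acid is shed more than how strongly its genes are expressed.

**Which isolate expresses more?** The plates cannot tell. B might express much more but anchor its polymer. Evidence comes from a few laboratory strains, so test these isolates directly.

**What should the students measure?** They should compare *wza* by RT-qPCR, normalized to 16S rRNA and a common reference strain, in matched exponential and stationary cultures.

**What could spoil the harvest?** Encapsulated cells can resist pelleting, so discarding a cloudy supernatant may lose them.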